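Selecting by one label can capture things that its name never suggested. When everything stained by the astrocyte marker ACSA-2 is sorted from adult mouse brain, neuronal and vascular RNA comes along, possibly on material coated with astrocyte membrane. Only testing for other identities reveals what was collected.

**Exercise**

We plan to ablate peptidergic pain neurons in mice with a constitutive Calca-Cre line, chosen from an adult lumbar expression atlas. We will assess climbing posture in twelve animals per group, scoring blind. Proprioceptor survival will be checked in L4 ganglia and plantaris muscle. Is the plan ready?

**Solution**

Not yet. As in the sort, one label selects, and its full catch is unknown. The possible route differs, since Cre permanently records embryonic expression that an adult atlas misses. If proprioceptors are included, their role in climbing could be assigned to pain neurons.

That is only a suspicion for this driver, but it has a precedent. Trpv1-Cre recombines before birth in proprioceptors that supply back muscles and contact the median motor column. Because proprioceptors differ molecularly by target, leg and lumbar checks can miss their loss.

First cross the new driver to a reporter, and measure labelling among parvalbumin and Runx3 neurons at T6-T9 and L3-L4. After ablation, compare thoracic counts, erector spinae spindles and median column boutons with those of littermates.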